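Dear student,

Flow cytometry of marmoset sperm is meant to identify males that carry a fluorescent transgene. Yet a carrier's brother can have glowing sperm with no detectable transgene in their DNA. The evidence is thin, but littermates exchange blood stem cells, and sibling-derived immune cells possibly deposit the protein on sperm.

Neuroanatomists have a related difficulty. A tracer injected into the mouse cerebellar nuclei can reach nearby parabrachial neurons, probably along a fibre tract, even when the injection looks tidy. Those neurons label their own targets, which get credited to the cerebellum. In both fields, the signal has strayed from whatever it was supposed to identify.

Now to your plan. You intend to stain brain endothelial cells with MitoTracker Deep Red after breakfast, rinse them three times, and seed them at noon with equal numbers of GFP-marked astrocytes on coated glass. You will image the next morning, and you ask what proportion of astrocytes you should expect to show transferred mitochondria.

Expect more red astrocytes than true recipients. You too are trusting a marker to stay with its owner. Your dye corresponds to the fluorescent protein, and the donor mitochondrion to the gene. Rinsed donors go on releasing dye, and the astrocytes' own mitochondria, like those bystander neurons, pick it up. I can't give you a percentage, but this could swamp rare transfer.

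Unlike the breeder, you can drain off much of the wandering label beforehand. Rinses mainly clear what is outside the cells, so your donors need about a day in dye-free medium. Stain the previous morning, rinse with PBS, wash five times with medium, and leave them attached for 24 hours. At harvest, discard that medium and wash the pellet twice. Put some donors above astrocytes in a 0.4 µm insert for the whole assay, too. Those astrocytes should look like ones kept with unstained donors.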